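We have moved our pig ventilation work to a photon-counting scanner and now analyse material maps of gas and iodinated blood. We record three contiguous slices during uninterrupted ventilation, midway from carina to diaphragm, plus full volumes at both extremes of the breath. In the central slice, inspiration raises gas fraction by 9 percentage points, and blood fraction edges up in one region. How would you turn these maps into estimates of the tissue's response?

Allow for lung movement first, because it affects material maps just as it affects HU. In this part of a pig's lung, density rises towards the hila and gas fraction drops by roughly 0.3 percentage points/mm. Inspiration moves that less aerated tissue into your plane, so 9 points is probably an underestimate.

1. Mask large vessels and bronchi consistently in the three dynamic slices.
2. Regress inspiratory gas fraction on position, with cranial positive, to find g. Confirm that it is negative, since other groups' findings are mixed.
3. Register the expiratory volume deformably to the inspiratory one and review the fit. Measure mean caudal displacement, d, for each PEEP and ventral-to-dorsal band.
4. Use tissue change = observed change − g × d, taking inspiration minus expiration. With g = −0.3 points/mm and d = 2 mm, your gain would be 9.6 points.
5. Check this still unvalidated correction by comparing tracked and fixed-plane changes in the full volumes.

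The small rise in blood fraction could also come from incoming tissue, so examine its gradient before interpreting it.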